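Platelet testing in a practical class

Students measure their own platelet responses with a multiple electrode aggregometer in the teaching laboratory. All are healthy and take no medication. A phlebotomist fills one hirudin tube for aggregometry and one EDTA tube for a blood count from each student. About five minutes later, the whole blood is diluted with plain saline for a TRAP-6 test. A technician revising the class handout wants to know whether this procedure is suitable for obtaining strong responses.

An aggregation trace arises when activated platelets collect on electrodes and increase the electrical impedance between them. This process needs free calcium, so the anticoagulant determines whether there is any reason to supplement the diluent.

Citrate prevents clotting by binding calcium, and with citrate the best diluent depends on the delay. Saline containing 3 mM CaCl₂ improves responses after a rest of 30 to 120 minutes. In five-minute citrated blood, though, it leaves the TRAP response nearly a third below the rested level, and plain saline appears to perform better.

The class uses hirudin, which inhibits thrombin and leaves the blood's calcium available. There is no bound calcium to replace, so the choice between those two citrate procedures does not arise. Hirudin with plain saline is the usual combination and generally gives the highest responses. The handout can retain it, with these instructions.

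1. Invert the hirudin tube gently and write down the collection time.
2. Pipette 300 µL of prewarmed 154 mM NaCl (9.0 g/L) into the cell, followed by 300 µL of blood, and note the time again.
3. Allow three minutes of incubation at 37 °C.
4. Start the reaction with 20 µL of 1 mM TRAP-6, for 32 µM in the cell.
5. Follow the trace for six minutes and read the area under it.
6. Obtain the platelet count from the EDTA tube, since platelets clump in hirudin and give misleadingly low counts.

Everyone should keep to the same delay. Even in hirudin, a very early reading may be up to about a tenth lower than one taken at half an hour. That estimate has limited support, and a class can check it by retesting several tubes at 30 minutes. A difference of this size does not prevent a clear demonstration, although students should compare their values only with ranges obtained under matching conditions.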